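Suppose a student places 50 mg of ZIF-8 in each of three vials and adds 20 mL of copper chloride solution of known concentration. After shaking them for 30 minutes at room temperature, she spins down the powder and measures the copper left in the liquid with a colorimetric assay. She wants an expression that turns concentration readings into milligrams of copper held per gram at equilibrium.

Each reading arises from copper captured minus copper released. Conservation of mass gives uptake q = (C₀ − Cₜ)V/m, for initial and current concentrations C₀ and Cₜ, volume V and initial mass m. If ZIF-8 transforms, release can outpace capture, even with excess sorbent, so q falls, perhaps 20–25% below its half-hour value. Early uptake is thus no lower bound. She should sample from 5 minutes to 24 hours and use Cₜ only where successive late readings agree. Laboratories differ on this rebound, so her own curve must decide.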